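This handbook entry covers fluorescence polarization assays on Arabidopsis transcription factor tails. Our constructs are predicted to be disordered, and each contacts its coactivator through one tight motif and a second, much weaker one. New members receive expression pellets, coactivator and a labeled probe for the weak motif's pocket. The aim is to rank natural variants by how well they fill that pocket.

Overall binding mostly reports the tight motif, so it can conceal an empty second pocket.

1. Purify cold, without urea, guanidine or heating, because local structure aligning the motifs may never recover.
2. Titrate each tail against probe and coactivator and fit its competition constant, because this reports pocket occupancy.
3. Compare that with its overall dissociation constant, measured without washes. Much weaker competition suggests poor cooperation.
4. Check any denatured batch against native material by competition before ranking it. Evidence comes from one protein pair, so your tails may differ.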